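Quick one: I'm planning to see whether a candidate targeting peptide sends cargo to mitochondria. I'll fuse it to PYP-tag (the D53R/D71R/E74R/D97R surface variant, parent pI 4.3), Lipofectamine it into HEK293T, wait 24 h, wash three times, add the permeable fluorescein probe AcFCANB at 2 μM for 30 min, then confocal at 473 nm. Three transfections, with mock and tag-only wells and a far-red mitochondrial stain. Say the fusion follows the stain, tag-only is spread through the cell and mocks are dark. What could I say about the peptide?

The inference depends on whether anything other than the peptide could produce a mitochondrial pattern. One candidate is the tag, since added arginines can encourage nonspecific binding or aggregation, and mitochondrial presequences are themselves rich in arginine. Replacing four acidic residues shifts the charge by about eight units, but the parent is distinctly acidic, so the variant should end up roughly neutral. The substitutions also lie on a folded surface and do not form an N-terminal amphipathic helix. More directly, the same tag alone is spread through the cell. Aggregation peculiar to the fusion remains conceivable, but would give clumps that would not trace the mitochondrial network.

The other candidate is a false signal from the probe or stain. Once deacetylated, the fluorescein probe is anionic and should not accumulate in mitochondria as lipophilic cations do. A far-red dye should contribute very little to a green channel excited at 473 nm. Either artefact, if strong enough to explain the result, would also appear in identically stained mock and tag-only wells.

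The result would therefore support the conclusion that the peptide is sufficient to direct this PYP-tag cargo to mitochondria in HEK293T cells, in the fusion orientation tested. Confocal overlap does not distinguish attachment to the outer membrane from import, so a claim about a particular compartment would need a further test, such as protease protection.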